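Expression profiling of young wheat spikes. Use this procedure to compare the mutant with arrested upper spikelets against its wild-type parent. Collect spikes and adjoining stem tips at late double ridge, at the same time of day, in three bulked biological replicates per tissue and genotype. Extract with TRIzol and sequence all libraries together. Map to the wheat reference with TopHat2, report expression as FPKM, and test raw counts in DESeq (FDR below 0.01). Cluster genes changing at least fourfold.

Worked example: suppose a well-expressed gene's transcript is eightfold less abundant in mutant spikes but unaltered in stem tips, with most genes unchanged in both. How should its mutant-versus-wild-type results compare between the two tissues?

Let's imagine that the replicates agree beautifully and we still get this gene wrong. We would need a systematic error between the RNA and the final ratio, so we work backwards through normalisation and mapping.

Normalisation could mislead us if much of the transcriptome shifted in one direction, because DESeq takes the typical gene as its reference. Here most genes are unchanged in both tissues, which is what its size factors need. It also receives raw counts, so FPKM's sensitivity to library composition doesn't enter the test. Length and GC biases largely cancel because we compare the same transcript in libraries processed alike. We would need a twofold genotype-specific distortion to pull eightfold down to the fourfold cutoff, and nothing here suggests one.

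Mapping is harder for replicates to check, since wheat homoeologues can be similar enough to exchange reads. Let's put the true levels at 8 and 1 and add the same misassigned background to each. The ratio falls to four when that background reaches about 1.3, or a sixth of the wild-type signal. That can happen for nearly identical or poorly assembled copies, but most homoeologues have enough distinguishing bases for uniquely mapped reads to separate them. Mutant and parent also share essentially the same mismatches to the reference. Slight compression is plausible, but losing this well-expressed gene's signal is unlikely.

We should therefore see mutant spike FPKM at about one eighth of wild type, with a log2 fold change near −3. With ordinary replicate variation, the gene should pass FDR below 0.01 and enter the fourfold clustering set. In stem tips, we expect a ratio near one, a log2 fold change near zero and no significant call. Across these two tissues, it will read as a spike-specific decrease.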